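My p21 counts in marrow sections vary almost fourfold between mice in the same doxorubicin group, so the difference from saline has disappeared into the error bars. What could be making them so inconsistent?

My best bet is sampling, because marrow damage is patchy and doxorubicin changes cellularity. Count three spaced sections per mouse in a fixed region, blind, as a percentage of nuclei or, better, of marker-positive stromal cells.

Next comes processing. Match fixation, decalcification and retrieval, stain everything together, and require nuclear signal to exclude autofluorescence.

The variation could also be real. p21 changes quickly in the days after dosing, and intraperitoneal injections sometimes miss, so compare counts with harvest interval and weight loss.

To distinguish these, restain your two highest and two lowest mice together. Disagreement between sections suggests sampling, while convergence suggests staining batch. If the ranking holds, check fixation and dosing records. If those are clean, keep every mouse and size the next cohort for that spread.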